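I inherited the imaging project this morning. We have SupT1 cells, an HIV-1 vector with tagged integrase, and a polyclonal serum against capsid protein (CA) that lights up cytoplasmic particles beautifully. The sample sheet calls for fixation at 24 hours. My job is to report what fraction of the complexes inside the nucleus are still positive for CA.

A spot only scores positive if antibody reaches its CA, and in the nucleus a coat of host CPSF6 blocks even polyclonal sera. I would be calling covered capsids uncoated. Those cytoplasmic particles prove nothing, as they need no unmasking.

With HeLa-derived cells I could choose PF74 or methanol. SupT1, like primary CD4+ T cells, needs both. So I'll add 15 µM PF74 at hour 22, incubate for 2 hours at 37°C, and attach the cells to coated glass with drug present. Then come 15 minutes in 4% formaldehyde, a wash, 10 minutes in ice-cold methanol, and PBS washing, blocking and staining.

First I should try neither treatment, each alone and both, checking that the tag survives. Macrophages or any other cells would need that pilot again. I'll pick spots by integrase so that negatives count.

Could PF74 erase spots? Labs disagree, so I'll count them per nucleus against DMSO and find the shortest pulse that works. It can also open capsids, expose viral DNA and dislodge complexes from speckles, so questions about those get separate wells without drug.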